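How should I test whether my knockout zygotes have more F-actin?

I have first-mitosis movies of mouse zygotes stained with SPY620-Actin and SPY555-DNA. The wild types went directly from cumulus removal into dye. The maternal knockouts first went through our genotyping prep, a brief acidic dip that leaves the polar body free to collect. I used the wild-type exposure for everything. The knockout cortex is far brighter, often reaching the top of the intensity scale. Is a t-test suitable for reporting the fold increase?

A t-test would credit the gene with a difference that your preparation could have created. That acidic dip frees the polar body by dissolving the zona pellucida, and mouse zygotes stripped this way are reported to stain much more intensely with both dyes, small as they are. Your knockout pixels are also clipped, so these movies cannot supply a fold change.

Repeat with both genotypes treated alike. Use acid Tyrode's just until the zona goes, wash promptly through several KSOM drops, match the polar body handling, and stain the groups in parallel. Pilot the exposure on stripped embryos, setting it on the brighter genotype with headroom for mitosis, and make sure the other remains measurable. Then compare background-subtracted cortical intensities, treating each mother as a replicate. Include unstained stripped and intact embryos to check cleavage.

There is no established correction factor for your old data, since the effect is known only qualitatively from one lab. You can gauge it yourself by staining wild-type siblings with and without zonae and taking their background-subtracted intensity ratio at one unsaturated exposure.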